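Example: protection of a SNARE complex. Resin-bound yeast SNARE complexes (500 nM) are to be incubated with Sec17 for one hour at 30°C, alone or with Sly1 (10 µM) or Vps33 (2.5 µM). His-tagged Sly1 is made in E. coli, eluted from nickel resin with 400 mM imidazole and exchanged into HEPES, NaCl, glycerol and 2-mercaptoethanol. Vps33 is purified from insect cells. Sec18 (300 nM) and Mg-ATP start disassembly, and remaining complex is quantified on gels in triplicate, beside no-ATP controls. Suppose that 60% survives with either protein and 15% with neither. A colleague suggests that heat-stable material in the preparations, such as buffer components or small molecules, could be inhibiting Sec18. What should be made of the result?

Let's first work out how much inhibition our colleague needs. If disassembly is roughly first order, 15% survival corresponds to a rate multiplied by time of 1.9, and 60% corresponds to 0.51. A contaminant would therefore have to remove nearly three quarters of Sec18's activity in both preparations.

This kind of assay relies on purified proteins in a mild buffer, with enough free magnesium and ATP and no large change in salt. Do our additions meet those requirements? The obvious suspect is the 400 mM imidazole, but Sly1 has been exchanged out of it. Even a rough 1 to 5% carryover leaves only 4 to 20 mM in the stock, and we dilute that again into the reaction. HEPES, NaCl, glycerol and 2-mercaptoethanol are ordinary components of buffers in which Sec18 works. A large rise in salt or glycerol could slow it, but modest additions of storage buffer are unlikely to do so nearly fourfold, and matching the buffer in the control removes that difference.

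What about something carried over from the cells? We aren't told the Vps33 buffer, but the two proteins come from different hosts, and free metabolites are largely lost during purification. We would need a potent inhibitor to persist in each preparation and give similar protection. Against that, we have a direct explanation: both are SM proteins that bind SNAREs, and they are present at twentyfold and fivefold excess over the complex.

We should therefore read the result as protection by Sly1 and Vps33, equivalent to roughly three- to fourfold slower disassembly, with heat-stable inhibitors an unlikely cause. If our colleague wants a direct check, we can add equal volumes of boiled, clarified preparations, and we would expect survival to fall back to about 15%.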